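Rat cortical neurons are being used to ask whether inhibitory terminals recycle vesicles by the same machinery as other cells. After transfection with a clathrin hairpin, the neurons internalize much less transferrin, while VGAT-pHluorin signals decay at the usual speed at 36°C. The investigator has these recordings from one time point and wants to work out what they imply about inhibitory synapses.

Let p be the fraction of clathrin remaining. A knockdown lowers p without making it zero, and each process responds through its own curve, U(p) for uptake and V(p) for retrieval. Independence means that V stays high as p approaches zero. The recordings show only that U is low and V is high at one unknown p.

Dependence gives that same pattern whenever retrieval needs less protein. In mouse hippocampal neurons, U is largely gone at about a quarter, while V holds until lower levels and collapses around an eighth, including at physiological temperature. A blocked uptake control therefore cannot separate the two explanations.

It follows that p must be measured and varied. Estimate it as background-subtracted staining in transfected cells divided by that in untransfected neighbors. Sample daily from about 0.3 down to 0.1 or below. Obtain V from the initial decay slope of (F − baseline)/(peak − baseline), then plot U and V against p. If V never drops, only tolerance of that range follows. Findings differ among labs, so recalibrate the thresholds in these terminals.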